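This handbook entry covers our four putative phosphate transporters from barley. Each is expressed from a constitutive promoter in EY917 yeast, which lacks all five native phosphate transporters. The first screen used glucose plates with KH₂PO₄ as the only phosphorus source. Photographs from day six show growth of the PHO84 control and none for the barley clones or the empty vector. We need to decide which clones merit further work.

Retest before discarding any clone, because a weak transporter may be unable to feed a cell unaided.

1. Pour selective, galactose-free glucose plates with 0, 0.1, 1 and 10 mM KH₂PO₄, each with and without 1 mM glycerol-3-phosphate (G3P). This pairing matters most, since G3P provides basal growth on which slight uptake can show. Balance potassium with KCl, and add filter-sterilized G3P after cooling to limit hydrolysis.
2. Pregrow cells with 1 mM G3P, which sustains them whatever the insert does. At an OD₆₀₀ of 1, wash them and withhold phosphorus for four hours to lower reserves.
3. Spot 5 µL of tenfold dilutions from an OD₆₀₀ of 0.5. Include empty-vector, PHO84 and wild-type controls throughout, because comparisons belong within one plate.
4. Incubate at 28°C. Read G3P plates around day three, and allow the slower unsupplemented plates six days.
5. Keep clones that outgrow the empty vector in a phosphate-dependent way. An equal advantage on G3P alone does not demonstrate transport.
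6. Verify hits by radiolabeled phosphate uptake, because growth is indirect and experience with G3P is limited.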